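A nematode can still learn to avoid an odour with a silencer switched on in its AIA neurons. Silence several other neurons too, and learning nearly vanishes, returning if AIA is spared. Compensation is the probable explanation, though weak silencing isn't excluded. My note from this reading is that a working part can look idle when it has understudies.

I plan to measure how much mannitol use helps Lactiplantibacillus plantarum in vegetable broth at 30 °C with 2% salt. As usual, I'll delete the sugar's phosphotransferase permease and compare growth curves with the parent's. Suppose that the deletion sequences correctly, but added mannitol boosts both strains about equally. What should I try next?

That would resemble silencing AIA alone. Other permeases could be supplying the untouched enzymes, and I'd be wrong to read the small gap between strains as a small benefit from mannitol. This is only a suspicion here, but E. coli without its sorAM transporter genes can still grow on sorbose, probably through other phosphotransferase systems. Losing the reductase gene sorE ends that growth.

I needn't imitate the broad silencing, since one downstream block should suffice. I'll delete mtlD, for mannitol-1-phosphate dehydrogenase, in the parent, provided it has no likely substitute. Over 72 hours with mannitol as the only sugar, washed mutant cells should do no better than sugar-free controls. I'll measure sensitivity separately, dividing the area under its broth growth curve with mannitol by that without. A ratio reliably below one means inhibition.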